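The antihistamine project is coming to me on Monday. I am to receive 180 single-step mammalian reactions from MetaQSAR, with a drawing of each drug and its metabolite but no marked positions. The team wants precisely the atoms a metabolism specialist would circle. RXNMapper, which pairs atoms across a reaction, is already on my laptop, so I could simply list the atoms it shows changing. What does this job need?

These records arise when someone identifies a metabolite and files it beside its parent, so I must infer the site. On MetaQSAR, RXNMapper gives the specialist's exact answer about half the time. LocalMapper or maximum common substructure alignment, which overlays the shared skeleton, manages two thirds. AutoSOM adds chemical rules to that alignment and passes 90% there. The rules matter most: they specify, for instance, that ester hydrolysis belongs to the carbonyl carbon. I'll run AutoSOM and review the reactions that are neither simple additions nor simple losses.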